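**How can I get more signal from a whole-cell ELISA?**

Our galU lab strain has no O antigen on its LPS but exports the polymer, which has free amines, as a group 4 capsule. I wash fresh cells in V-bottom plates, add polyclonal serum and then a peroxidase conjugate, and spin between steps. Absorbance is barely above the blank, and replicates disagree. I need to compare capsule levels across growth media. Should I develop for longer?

**Best answer:** Longer development won't help if the capsule is leaving with your supernatants, as it probably is. Before any wash, spin once gently and rock the cells overnight at room temperature in plain PBS plus 0.5% formalin. Then wash and run your ELISA. Those amines probably let formaldehyde cross-link the capsule in place, and polyclonal recognition can survive this. Fixing after the antibodies comes too late.

The evidence is limited to one polymer, so run untreated cells alongside. Keep the change if signal rises and steadies while polymer-negative and preimmune wells stay blank.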